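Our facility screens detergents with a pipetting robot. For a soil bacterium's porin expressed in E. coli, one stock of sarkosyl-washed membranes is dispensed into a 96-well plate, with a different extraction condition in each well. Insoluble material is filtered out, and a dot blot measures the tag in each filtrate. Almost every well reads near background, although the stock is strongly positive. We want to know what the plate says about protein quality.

Each dot reflects both the well's detergent and everything previously done to the stock. Sarkosyl can make a recombinant porin unextractable, even one that tolerates it in its native host. Since all wells share that exposure, their agreement cannot distinguish misfolding from a pretreatment effect.

It follows that pretreatment must vary. Rerun matched wells with washed and untreated total membranes, including 5% Elugent, and measure the wash, filtrates and retained material. This shows whether the sparsely documented effect applies here. Check hits against later steps, since SB3-14 can disable TEV protease.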